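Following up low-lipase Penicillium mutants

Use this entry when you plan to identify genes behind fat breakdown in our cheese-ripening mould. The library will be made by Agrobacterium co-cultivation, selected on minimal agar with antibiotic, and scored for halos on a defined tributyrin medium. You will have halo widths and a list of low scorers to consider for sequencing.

1. Test growth before sequencing. In another fungus, minimal-medium selection after co-cultivation yields some mutants that barely grow on that medium alone. Whether our mould does this is unknown, but a starved colony could give a small halo.
2. Obtain bacteria-free, single-spore cultures of the hits and parent, so that each test measures one strain.
3. Raise them on rich medium, so that strains needing nutrients are retained.
4. Wash the conidia and adjust them to 10^7/ml, to remove residual medium and equalize inocula.
5. Spot 2 μl on potato dextrose agar and on minimal agar without supplements or antibiotic. Space the spots widely to limit nutrient sharing.
6. Compare width and appearance with the parent after 7 days at 25°C, since a wide colony can still be sparse.
7. For weakness on minimal agar only, first try supplements and see whether growth and halo both recover. For weakness on both, judge lipase relative to biomass.
8. Sequence the normal growers first, as they are unlikely to be auxotrophs, and confirm their genes by complementation.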